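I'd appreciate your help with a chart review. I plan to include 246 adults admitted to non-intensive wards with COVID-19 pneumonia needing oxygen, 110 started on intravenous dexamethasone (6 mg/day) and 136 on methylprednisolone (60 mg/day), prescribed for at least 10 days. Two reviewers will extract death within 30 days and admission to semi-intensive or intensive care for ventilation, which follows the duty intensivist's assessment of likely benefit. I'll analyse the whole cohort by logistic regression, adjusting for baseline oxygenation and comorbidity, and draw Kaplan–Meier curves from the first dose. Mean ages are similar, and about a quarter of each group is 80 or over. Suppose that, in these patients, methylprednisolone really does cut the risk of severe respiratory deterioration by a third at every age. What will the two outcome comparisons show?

Admission for ventilation records two things: that a patient deteriorated, and that the intensivist expected benefit. Some very old patients will deteriorate and die on the ward without ever counting as admissions. Death within 30 days captures them wherever they are treated, provided follow-up continues after discharge.

Could this selection hide or reverse the benefit? It would need to operate differently between the groups. Here the proportions aged 80 or over are similar, and the drug reduces deterioration equally at every age. If the same fraction of deteriorating patients at each age is accepted in both groups, admissions still fall by a third. Triage removes events and precision, but leaves the ratio about the same. With an ineffective drug, it would give similar admission rates in both groups. Real distortion would require something further, such as the steroids being used in different waves with different bed availability, which admission dates can reveal.

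Mortality could be diluted by deaths unrelated to respiratory deterioration. In patients admitted with hypoxic COVID-19 pneumonia, however, most early deaths follow respiratory failure, so dilution should be modest.

The small number of events matters more. As a rough illustration, admission rates of 18% and 12% would give about 20 events on dexamethasone and 16 on methylprednisolone. The risk ratio would be 0.67, with a 95% interval of approximately 0.36 to 1.2. Mortality would probably be similarly imprecise.

Both comparisons should therefore favour methylprednisolone, with about a third fewer admissions and a similar or somewhat smaller reduction in deaths, although either could easily miss statistical significance. The Kaplan–Meier curves should tend to separate in the same direction. The whole-cohort analysis is reasonable, with age included as a covariate, ward death treated as a competing event for admission curves, and death or ventilation as a useful secondary outcome.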